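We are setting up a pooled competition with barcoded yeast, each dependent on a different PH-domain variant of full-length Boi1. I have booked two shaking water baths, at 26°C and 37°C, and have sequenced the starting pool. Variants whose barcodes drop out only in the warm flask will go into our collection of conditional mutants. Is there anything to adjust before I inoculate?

Add a 35°C flask to this first competition, and verify every bath's temperature. Lipid-pocket variants can stall at 35°C yet grow at 37°C, possibly because heat increases PI(4,5)P2. Their barcodes could persist in both planned flasks, so you would never select them.

Calculate each barcode's change in abundance relative to wild type, and keep variants that hold steady at 26°C but decline at either warm temperature. Evidence for such reversals is narrow, so confirm candidates individually at 26, 30, 35, and 37°C. Passing both endpoints leaves the interval between them unresolved.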